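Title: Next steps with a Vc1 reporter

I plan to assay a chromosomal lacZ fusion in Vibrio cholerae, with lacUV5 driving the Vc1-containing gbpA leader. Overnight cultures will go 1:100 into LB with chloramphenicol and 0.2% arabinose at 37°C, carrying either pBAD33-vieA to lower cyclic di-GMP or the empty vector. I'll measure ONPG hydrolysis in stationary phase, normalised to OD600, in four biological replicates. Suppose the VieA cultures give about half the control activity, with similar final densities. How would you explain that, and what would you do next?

Let's imagine we conclude that cyclic di-GMP acts through Vc1 and later prove wrong, despite matched densities and a well-behaved empty vector. Working backwards, the step we never checked is the link between making VieA and losing the nucleotide. The empty vector makes no extra protein, so burden or a non-catalytic activity could hide there, particularly as VieA also has receiver and putative DNA-binding domains.

How much would that take? Burden would have to halve accumulated LacZ per unit of biomass while sparing the final yield. Stationary densities can conceal slower growth, but pBAD33 has a modest copy number, and a loss that large seems unlikely. A non-catalytic effect would have to reach a construct whose native promoter we have removed. Meanwhile, VieA is an active phosphodiesterase and Vc1 binds the nucleotide it destroys, so depletion is much the simpler route.

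The other unseen step is where depletion acts. It could alter lacUV5 output or translation generally. However, lacUV5 is largely independent of cAMP-CRP and has no established cyclic di-GMP control, so we would expect any such effect to fall well short of twofold.

We should therefore read the halving as Vc1 behaving as an on switch: bound cyclic di-GMP favours downstream expression, and VieA lowers its occupancy. Next, we repeat the assay with a binding-pocket mutation in Vc1, expecting lower activity that barely responds to VieA. Alongside it, we run catalytically inactive VieA, such as E170A, at comparable protein levels, and lacUV5-lacZ with an unrelated leader, expecting little drop in either. We can then confirm depletion by LC-MS and compare lacZ mRNA with enzyme activity to start separating effects on transcript abundance from effects on translation.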